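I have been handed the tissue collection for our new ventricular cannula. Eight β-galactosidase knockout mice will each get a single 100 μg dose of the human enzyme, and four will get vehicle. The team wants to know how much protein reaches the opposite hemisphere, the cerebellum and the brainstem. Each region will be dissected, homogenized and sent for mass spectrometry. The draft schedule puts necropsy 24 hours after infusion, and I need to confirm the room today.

Next-day collection is the standard choice, and it can give a false negative when the goal is to stain enzyme activity inside neurons after one dose. That signal takes about two days to appear, so I would then wait at least 48 hours. Our samples, though, are homogenates for mass spectrometry, and the question is regional spread. Enzyme is measurable across the brain within a day, whether or not neurons have accumulated it. I will confirm the 24-hour slot, compare each region with vehicle, and report the values as tissue distribution.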